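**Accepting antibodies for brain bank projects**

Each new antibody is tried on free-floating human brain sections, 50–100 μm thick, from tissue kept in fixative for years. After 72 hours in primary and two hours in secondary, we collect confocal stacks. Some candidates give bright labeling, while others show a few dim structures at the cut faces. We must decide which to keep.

Labeling confined to the faces suggests poor penetration, so the epitope may have survived.

1. Give new sections 18–24 hours of ultraviolet light, because autofluorescence hides weak signal.
2. Incubate for 72 hours at 4 °C at ordinary dilution, then repeat with fresh primary. This often rescues labeling without retrieval or clearing.
3. Start with two primary rounds at 50 μm. At 100 μm, use three, plus two secondary rounds, to reach the center.
4. Check signal against depth beside no-primary controls, since the evidence is mainly qualitative.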